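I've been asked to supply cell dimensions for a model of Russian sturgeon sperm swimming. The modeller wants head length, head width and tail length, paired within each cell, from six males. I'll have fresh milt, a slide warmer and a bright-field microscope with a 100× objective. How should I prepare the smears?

Pairing means that a single preparation must keep one part true to size and make another visible. Staining can change shape as it adds contrast, so the easiest image to trace needn't be accurate. If I enlarge the heads while trying to bring out the tails, the model will overestimate head drag, however many cells I average.

That rules out Diff-Quik, which swells this species' heads despite fixation, for reasons unknown. No tested timing gives an unswollen head together with a clear tail, and plain eosin has a similar fault.

I'll order Spermac, which shows both at close to electron microscopy dimensions. Smears will get 5 minutes in its fixative, 15 minutes drying at 37 °C, and 1 minute each in A, B and C, with tap water after each. I'll inspect a few for rounded heads before measuring about thirty cells per male.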